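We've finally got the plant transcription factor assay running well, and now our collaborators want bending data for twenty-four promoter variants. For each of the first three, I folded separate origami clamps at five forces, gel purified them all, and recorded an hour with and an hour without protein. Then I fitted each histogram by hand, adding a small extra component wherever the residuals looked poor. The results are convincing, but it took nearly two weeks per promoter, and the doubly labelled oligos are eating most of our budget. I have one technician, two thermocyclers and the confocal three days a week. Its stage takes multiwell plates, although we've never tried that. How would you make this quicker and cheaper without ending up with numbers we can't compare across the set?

I'd screen all twenty-four at two forces and reserve the full series for the interesting few. Choose the most informative pair from your existing data, and truncate those recordings to see whether ten to fifteen minutes gives the same answer.

To cut oligo costs, use two common labelled strands with an unlabelled variable insert, provided the dyes stay close enough to report bending. Validate that on a promoter you've already measured. If the geometry won't allow it, label amino-modified oligos yourselves. Fold from one staple master mix per force, in plates, and replace gels with PEG precipitation if a side-by-side test agrees.

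Try sealed, passivated glass-bottom plates, first running one sample across several wells to check focus and drift. Two forces, with and without protein, makes 96 wells, or 24 hours at fifteen minutes each. That's roughly one week's microscope allocation per replicate, and I'd do three. Add protein in small batches to keep incubation times similar.

For comparability, stop adding components by hand. Protein and origami together can produce background between the peaks, so if your extra component sits there, run your first three promoters as free duplexes with and without protein. If it's absent from those but steady on origami across promoters and forces, including zero, give it one fixed fractional area in all fits with protein and exclude it from the bent fraction. Otherwise, let its area float, since it may be a real state. Use one scripted global model for everything, including the first three promoters, and flag poor fits for follow-up. Use one aliquoted protein prep, randomise well order, and run a reference promoter at the start and end of every day.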